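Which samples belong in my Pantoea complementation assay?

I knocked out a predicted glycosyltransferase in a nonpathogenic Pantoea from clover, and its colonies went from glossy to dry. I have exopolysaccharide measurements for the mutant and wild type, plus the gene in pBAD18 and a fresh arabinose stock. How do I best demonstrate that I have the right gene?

Test your plasmid-bearing mutant without arabinose or glucose first. Basal expression may restore exopolysaccharide, and if it does so repeatedly, you have complementation. The customary 0.2% arabinose can overshoot and recreate the defect.

Run induced cultures alongside, including wild type carrying the gene, with empty-vector controls for both strains under both conditions. Compare polymer per OD at similar growth stages. If overexpression hurts wild-type production or growth, ignore failed rescue at that dose. The evidence covers just one gene, so yours may still need induction.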